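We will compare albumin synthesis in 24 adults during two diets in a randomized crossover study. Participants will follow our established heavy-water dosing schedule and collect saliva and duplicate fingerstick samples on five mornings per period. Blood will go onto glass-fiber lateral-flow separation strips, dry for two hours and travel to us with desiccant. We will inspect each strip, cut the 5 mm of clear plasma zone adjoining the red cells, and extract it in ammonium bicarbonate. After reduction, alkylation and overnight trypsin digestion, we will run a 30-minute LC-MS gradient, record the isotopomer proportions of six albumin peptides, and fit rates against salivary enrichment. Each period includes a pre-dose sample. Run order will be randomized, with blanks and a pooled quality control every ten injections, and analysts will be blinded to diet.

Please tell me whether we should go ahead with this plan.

The strip is the least conventional part of this plan, so I considered first whether it could distort the result. Plasma proteins can distribute unevenly along glass fiber, and the zone beside the red cells will vary with hematocrit and drop volume. That would matter for a concentration assay. Here, however, the measurement is the proportion of isotopomers within each peptide, and lightly deuterated albumin should migrate, dry and extract just as unlabeled albumin does. Variable recovery should therefore change signal strength without changing the rate.

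Some hemolysis at the cut edge is plausible, but red cells contribute essentially no albumin, and albumin is abundant enough to remain easy to measure. An interfering ion would probably show up as one peptide disagreeing with the other five. Loss of label in transit or digestion is also unlikely, because the informative deuterium is bound to carbon, while exchangeable positions wash out during processing. Deamidation during overnight digestion could add signal near the first heavy isotopomer, though those forms usually separate chromatographically, and the pre-dose samples and pooled control would expose a persistent or drifting distortion.

Carryover between periods is real, since albumin has a half-life of nearly three weeks and body water clears slowly. The second pre-dose sample supplies the starting enrichment for that period's fit, however, and saliva tracks the precursor, so residual label is measured and accounted for. Five mornings on an established dosing schedule should define the rise adequately. Randomized run order and blinding leave little opportunity for instrument drift to imitate a diet effect. The result will be a fractional synthesis rate, which is a suitable endpoint for this within-person comparison.

I see no likely failure that the design leaves unaddressed, and I would go ahead with the plan as written.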